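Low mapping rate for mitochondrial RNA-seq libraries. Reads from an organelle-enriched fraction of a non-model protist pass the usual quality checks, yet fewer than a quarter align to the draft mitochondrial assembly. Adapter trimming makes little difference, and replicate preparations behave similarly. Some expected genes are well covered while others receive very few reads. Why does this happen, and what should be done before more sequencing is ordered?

Most unmapped reads are probably cytosolic or bacterial RNA, which enrichment never fully removes. The uneven coverage could be real expression, but RNA editing or an incomplete reference would explain both symptoms.

Assemble the unmapped reads and identify the most abundant contigs, using the appropriate genetic code.

- If rRNA or nuclear transcripts dominate, add gradient purification or custom rRNA depletion.
- If mitochondrial transcripts match raw DNA reads but not the draft, reassemble, keeping small contigs.
- If they differ from the DNA by systematic substitutions or T indels, or join separate pieces, suspect editing or splicing, and remap to the mature transcripts with Bowtie2 in very sensitive local mode.

Also check whether the libraries were poly(A)-selected, which can lose some mitochondrial transcripts. If so, pilot one random-primed, unselected library before ordering more.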